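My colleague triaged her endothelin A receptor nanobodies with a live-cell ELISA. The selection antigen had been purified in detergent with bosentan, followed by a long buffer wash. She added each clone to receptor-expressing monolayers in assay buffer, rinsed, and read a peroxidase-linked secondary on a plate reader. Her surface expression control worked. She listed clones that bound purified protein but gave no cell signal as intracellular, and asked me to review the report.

The intracellular assignments are premature. An outward-facing site that is complete only with drug bound would give the same blank wells, and washing the antigen does not rule out selecting such binders. She should repeat the plate for every clone with vehicle, bosentan itself, an agonist, and two chemically distinct antagonists. Each ligand should remain at about 100 times its Kd or more from preincubation through rinses and detection, with identically treated receptor-negative wells as background. Specific signal appearing with a drug marks a candidate extracellular binder. Clones that stay blank are unassigned pending permeabilized staining.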